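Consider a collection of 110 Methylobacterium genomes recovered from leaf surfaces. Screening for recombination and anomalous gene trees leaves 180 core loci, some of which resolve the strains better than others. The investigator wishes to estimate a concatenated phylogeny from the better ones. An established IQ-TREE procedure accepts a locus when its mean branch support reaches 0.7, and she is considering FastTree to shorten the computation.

A support cutoff does not transfer automatically between programs. FastTree's SH-like averages considerably exceed IQ-TREE's scaled SH-aLRT averages, and the substitution can turn a filter that halves a dataset into one that barely trims it. The investigator should save time within IQ-TREE, using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. A locus then scores S/(100n), where S sums the supports of all n internal branches, zeros included. FastTree requires a higher cutoff calibrated against those scores. Evidence beyond close bacterial relatives is lacking, but scoring a sample with both programs reveals the local difference.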